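When two routes lead to one outcome, closing either may change so little that it seems unimportant.

Some drugs destroy a protein by recruiting two cellular enzymes. A variant unable to recruit one can work as well as the original, probably because more accumulates in cells and acts through the other. Yet deleting the supposedly idle enzyme can greatly weaken the original drug.

Likewise, inhibitors that dampen interferon signalling hinder mouse blood stem cell expansion in a synthetic polymer medium but can appear inactive in albumin medium. Inflammatory cytokines released there possibly supply the missing stimulus, though drug binding by albumin has not been excluded.

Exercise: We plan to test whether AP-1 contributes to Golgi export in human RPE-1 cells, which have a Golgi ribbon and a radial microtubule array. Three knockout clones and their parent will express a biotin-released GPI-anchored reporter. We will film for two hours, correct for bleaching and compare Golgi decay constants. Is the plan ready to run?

Solution: The plan removes one component and measures only an end result, like protein destruction or cell number above. AP-1 corresponds to the unrecruited enzyme or the blocked signal, so we must ask what could replace it. In HeLa cells lacking AP-1, microtubule-dependent tubules remove cargo at normal speed, apparently unsorted. RPE-1 cells may do likewise, in which case matching curves would wrongly dismiss AP-1.

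Add arms with nocodazole for every line. Start with 10 µM for four hours before release, keep it present, and verify that stacks scatter and parental cells still export. Fit each decline from its peak, timing arrival separately. If the bypass operates, the knockout-to-parent ratio of time constants should be larger in nocodazole. In cells with intact microtubules, also release VSVG, which normally takes different carriers. Tubules containing both cargoes would suggest failed sorting even at normal exit speed.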